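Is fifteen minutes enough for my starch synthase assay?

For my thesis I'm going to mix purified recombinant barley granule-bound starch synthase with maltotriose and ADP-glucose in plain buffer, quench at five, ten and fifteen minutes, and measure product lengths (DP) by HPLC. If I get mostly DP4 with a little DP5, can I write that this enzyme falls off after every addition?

That would miss its change with length. Products look distributive through DP6, but DP7 then accumulates, activity nearly triples at DP8, and a long tail follows, possibly through chain retention.

Keep sampling until products pass DP7, for up to 24 hours. Measure initial rates for each available length, and compare your profiles with a single-addition model using those rates, at matched glucose incorporation.

Then run DP8 to several low conversions, subtracting starting impurities. Extrapolate the fraction of products extended more than once to zero conversion. Report support for processivity only if it remains clearly positive.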